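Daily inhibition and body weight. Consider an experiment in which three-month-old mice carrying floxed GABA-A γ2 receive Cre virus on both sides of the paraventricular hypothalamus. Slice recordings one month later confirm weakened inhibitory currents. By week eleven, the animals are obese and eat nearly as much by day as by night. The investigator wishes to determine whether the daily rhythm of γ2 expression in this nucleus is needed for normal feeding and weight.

These animals may have a lesion. Prolonged disinhibition can kill paraventricular neurons by weeks eight to twelve, and destroying this nucleus also causes obesity and flattened feeding. Early recordings cannot exclude this. Because the timing is only roughly known, stain for cleaved caspase-3 and count neurons, independently of the viral reporter, at four, eight and twelve weeks. To isolate the rhythm, use adult Cre injection to delete native γ2 while switching on a constitutive copy. Interpret the outcome only after confirming constant, near-normal protein, preserved but nonrhythmic inhibition, and survival through the endpoint.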